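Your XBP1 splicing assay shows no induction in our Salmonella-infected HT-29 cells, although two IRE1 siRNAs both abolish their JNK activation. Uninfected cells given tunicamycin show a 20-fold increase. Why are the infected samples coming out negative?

My best bet is that IRE1 is activating JNK without much XBP1 splicing. Phosphorylated IRE1 signals to JNK by recruiting TRAF2 and ASK1, which is separable from its RNase activity. Knockdown removes both functions, whereas splicing needs the RNase to cut and the ligase RTCB to rejoin the transcript. Salmonella can lower RTCB, which may keep spliced XBP1 and its targets flat while IRE1 is active. That may not hold in every infection model, so check it in your HT-29 cells. Two siRNAs make an off-target effect unlikely, and tunicamycin shows only that uninfected cells can splice.

Timing is the next possibility, since splicing can be transient and needn't coincide with JNK activation. Dilution is another, because Salmonella may invade only a minority of HT-29 cells, and heavily infected cells can detach before harvest. Finally, infection might compromise the RNA, which your uninfected control wouldn't reveal.

One experiment should separate most of these. Collect matched RNA and protein, with phosphatase inhibitors, from mock and infected cells at about 0.5, 1, 2, 4, 8 and 24 hours, including floating cells. Measure spliced and total XBP1, RTCB protein, phospho/total JNK, and phospho-IRE1 (Ser724) over total IRE1, verifying that band with your siRNAs. If IRE1 phosphorylation rises reproducibly over mock, score IRE1 as active and report splicing separately.

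At your usual endpoint, also give infected and mock wells tunicamycin for the final four hours. A weaker response in infected wells points to suppressed splicing, provided RNA integrity and reference Cts are comparable. Count the infected fraction with fluorescent bacteria, and if it's low, sort those cells or improve invasion with a late-log inoculum.

If splicing stays flat, try the IRE1 RNase inhibitor 4µ8C at around 25 to 50 µM, confirming that it blocks tunicamycin-induced splicing in uninfected cells. JNK activation that survives 4µ8C but disappears with IRE1 or TRAF2 knockdown supports the scaffold explanation. If 4µ8C blocks it too, look at IRE1-dependent RNA decay, using BLOC1S1 as a target. Kinase inhibitors such as KIRA6 won't separate the functions cleanly, because they also inhibit the RNase.

For a publishable answer, rescue the knockdown with siRNA-resistant wild-type and RNase-dead IRE1. Keep expression near endogenous levels, since overexpressed IRE1 activates itself.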